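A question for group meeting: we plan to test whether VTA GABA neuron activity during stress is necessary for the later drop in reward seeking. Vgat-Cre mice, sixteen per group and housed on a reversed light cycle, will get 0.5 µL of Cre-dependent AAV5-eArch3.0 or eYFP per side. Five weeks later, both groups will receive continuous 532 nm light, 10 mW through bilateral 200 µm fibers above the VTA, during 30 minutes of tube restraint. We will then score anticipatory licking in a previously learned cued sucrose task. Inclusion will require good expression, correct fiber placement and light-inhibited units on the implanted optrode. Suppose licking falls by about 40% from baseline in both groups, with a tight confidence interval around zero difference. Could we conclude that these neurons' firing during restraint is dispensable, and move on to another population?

A tight interval makes low power an unconvincing explanation, and our inclusion criteria deal with missed injections, misplaced fibers and nonfunctional opsin. A 40% fall also leaves room to see either rescue or worsening. We can accept that adding Arch made little difference. To call the firing dispensable, though, we need to know that restraint caused the fall and that the firing was actually suppressed.

Licking can decline with satiety, tethering or disturbance of the VTA itself, and both groups received more than restraint. They also had 10 mW of continuous green light for half an hour. Blood absorbs that wavelength strongly, and warming of roughly a degree or two near the tip is plausible, enough to alter firing in nearby neurons, including dopamine cells. The eYFP group matches this exposure but cannot reveal its effect. If light and stress simply added together, we would still expect Arch to rescue the stress component. But if illumination depresses the same reward pathway downstream of the GABA neurons, it could produce a similar deficit in both groups and conceal a rescue. That is a risk our design leaves open.

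Light-inhibited units also need not stay inhibited for thirty minutes against stress-driven input. A brief rebound at light offset seems a weaker explanation for a later deficit, but sustained escape would leave the activity we meant to remove.

I am confident that we cannot yet conclude dispensability, although it may prove true. Before changing populations, we should repeat the test with inhibition that needs far less light, such as soma-targeted GtACR2, recording to confirm suppression throughout restraint. We should include identically tethered and illuminated mice that are not restrained. If they keep their baseline licking while silenced, restrained mice still show the full drop, we can move on.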